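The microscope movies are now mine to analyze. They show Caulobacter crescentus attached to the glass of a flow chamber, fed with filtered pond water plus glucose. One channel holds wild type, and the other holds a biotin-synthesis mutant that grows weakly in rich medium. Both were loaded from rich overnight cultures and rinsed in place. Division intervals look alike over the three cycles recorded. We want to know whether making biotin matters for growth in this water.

Continuous flow clears the channel, but it cannot rinse away biotin attached to enzymes inside a cell. Those enzymes keep working and are shared out at division. By simple dilution, a starting content Q lasts about log2(Q/Qmin) doublings, with Qmin the least a cell needs in this water. Our entire movie could run on an eightfold surplus. Weak growth in rich medium is no guarantee of empty stores, since the chamber may demand less. The main thing I must change is the culture I load.

First, I will check whether the mutant needs biotin in defined medium. If it does, leaving biotin out will give me no usable culture, so I will titrate to a concentration that lowers yield while preserving viability. I will grow both strains at that concentration and with plenty, to separate depletion from the change of medium.

Each of these four cultures gets one channel with our usual feed and one with added biotin. The rescue dose needs its own titration and may be much higher.

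I will score attachment separately and start counting afterward. For a retained population, doublings equal log2(final count/initial count). Here the flow removes daughters, so I will count successive divisions of each attached cell, filming for many more cycles to catch a late arrest.

If only the depleted mutant stops early and biotin rescues it, reserves probably explain the original movies. If rescue fails, I will consider starvation damage, poor delivery, or another role for a pathway intermediate, testing the last with mutants blocked early and late. If depleted cells keep pace for many generations, the step is dispensable here, and I can ask whether the water supplies biotin.

This reasoning extends from growth evidence for a different species and cofactor, without chemical measurement of the stores. My eight channels will test whether it applies.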